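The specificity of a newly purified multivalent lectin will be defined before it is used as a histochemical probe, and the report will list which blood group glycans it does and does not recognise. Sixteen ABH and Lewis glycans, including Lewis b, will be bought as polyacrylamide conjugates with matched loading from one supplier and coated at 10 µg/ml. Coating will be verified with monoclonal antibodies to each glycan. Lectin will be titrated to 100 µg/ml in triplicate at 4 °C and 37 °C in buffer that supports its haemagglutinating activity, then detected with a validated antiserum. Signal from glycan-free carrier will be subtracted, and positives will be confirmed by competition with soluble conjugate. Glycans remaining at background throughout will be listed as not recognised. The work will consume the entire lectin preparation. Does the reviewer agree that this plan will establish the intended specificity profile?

The positive assignments should be sound. Subtracting the carrier signal and competing with soluble conjugate make nonspecific sticking an unlikely explanation, and matched loading permits a fair comparison within the panel. The report also promises negatives, however, and those require that binding would have been detected had the lectin been capable of it.

Several causes of false negatives are already covered. Monoclonal antibodies will expose failed coating, the buffer supports activity, and the antiserum is validated. Titration to 100 µg/ml at two temperatures makes insufficient lectin or an unsuitable temperature unlikely.

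Yet all sixteen glycans are presented in the same way, on one supplier's polyacrylamide. A multivalent lectin often depends on several weak contacts forming together, so its retention through washing can depend on glycan spacing, linker length and the sugars beneath the determinant. A short Lewis b structure on an adsorbed polymer might fail to bind even though the same determinant on an extended chain binds well. Antibody staining would not reveal this, since an antibody has its own geometry and may contact a different face of the sugar. Competition is planned only for positives, so it cannot rescue a missed ligand either.

Such a glycan would stay at background in every replicate and be listed as not recognised. In tissue, where it occurs on glycoproteins and glycolipids, it could bind the probe, and the staining would then be attributed to the wrong antigen. Whether this lectin behaves that way is unknown, but the dependence on presentation is well established, and no material would remain to investigate it.

The reviewer therefore does not agree that the plan establishes the full profile. Part of the preparation should be reserved, by thinning the titration if necessary, to retest the negatives on a different scaffold, such as albumin conjugates bearing extended glycans. Those that fail in both formats can reasonably be reported as showing no detectable binding, with the formats named.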